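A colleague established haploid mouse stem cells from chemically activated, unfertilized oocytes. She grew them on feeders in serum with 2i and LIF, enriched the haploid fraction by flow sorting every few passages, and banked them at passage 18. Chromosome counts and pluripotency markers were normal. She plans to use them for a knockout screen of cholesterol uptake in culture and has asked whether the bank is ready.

Her procedure is appropriate. Keeping a2i/LIF while withdrawing serum after a passage or two matters for androgenetic lines that must preserve sperm-derived methylation at H19 and IG-DMR to produce pups. These cells came from unfertilized oocytes, so they never had that paternal methylation to lose, and her readout is a cellular trait measured in a dish. There is no reason to rederive them. She should thaw a vial, confirm haploidy and freedom from mycoplasma, check the uptake assay with a known control, and run the screen in her current medium.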